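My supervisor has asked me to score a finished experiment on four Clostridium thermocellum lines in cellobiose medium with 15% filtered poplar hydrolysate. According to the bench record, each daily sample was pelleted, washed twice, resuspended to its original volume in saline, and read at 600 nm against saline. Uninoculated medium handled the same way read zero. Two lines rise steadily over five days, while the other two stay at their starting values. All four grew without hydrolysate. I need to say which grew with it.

My first question about those level curves is what was in the cuvette. When whole broth is read against uninoculated medium, wild-type or tolerant C. thermocellum can remove enough poplar color to offset some turbidity, or even produce a negative value. With data like that, I would need each culture's supernatant as its blank, or a separate biomass assay, before writing "no growth."

Here, though, the cells were washed and read in saline. The brown liquid was poured away before measurement, so however much it faded, it cannot have lowered these numbers. The processed uninoculated medium also shows no sign of precipitate carrying through. I can use the readings as they stand.

For each line, I will subtract the starting OD from the later values and compare the change with the variation among replicates. The two steady risers count as growing, provided they clear that variation. The others go down as showing no detectable growth in 15% hydrolysate over five days. Their controls rule out dead inocula, although a longer lag remains possible.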